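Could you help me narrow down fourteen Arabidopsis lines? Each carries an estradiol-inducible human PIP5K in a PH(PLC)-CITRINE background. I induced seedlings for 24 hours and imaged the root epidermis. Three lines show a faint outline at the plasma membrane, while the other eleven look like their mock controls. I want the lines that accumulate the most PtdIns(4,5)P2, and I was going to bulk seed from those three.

Keep all fourteen until you have measured their lipids. In Arabidopsis roots, PH(PLC)-CITRINE can stay cytosolic through a massive rise in PtdIns(4,5)P2, so your strongest line could be among the eleven.

1. For every line and the parent, prepare induced and mock samples, each with at least three replicates of three seedlings about six days old.
2. Label each sample with 10 µCi of ³²P-orthophosphate for about 20 hours. Extract the lipids, separate them by thin-layer chromatography, and quantify them by phosphorimaging.
3. Express PtdInsP2 and PtdInsP as fractions of total labeled phospholipid. Calculate induced/mock fold changes for both, and for the PtdInsP2/PtdInsP ratio.
4. Retain lines with parent-like mock levels whose PtdInsP2 and ratio rise reproducibly beyond the parent's response. Twofold is an unvalidated starting cutoff, so adjust it to your replicate scatter.

For supporting images, introduce the PtdIns4P sensor PH(FAPP1) in another color and look for its loss from the plasma membrane after induction. That indicates substrate consumption, but the lipid numbers should decide which seed you bulk.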